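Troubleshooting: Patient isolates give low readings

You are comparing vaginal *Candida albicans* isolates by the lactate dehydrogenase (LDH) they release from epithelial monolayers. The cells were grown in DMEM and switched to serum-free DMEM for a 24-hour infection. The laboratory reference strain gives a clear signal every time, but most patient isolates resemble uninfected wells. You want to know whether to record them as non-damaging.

It is normal to trust negatives when the positive control works, but this control is unusually good at making hyphae. It manages in DMEM, where most vaginal isolates stall as yeasts or short germ tubes and cause little injury.

**Fix.** Change the infection medium to RPMI-1640.

1. Serum-starve confluent cells in RPMI overnight.
2. Replace the medium with 100 µL of serum-free, phenol red-free RPMI.
3. Add 100 µL of yeasts in that same medium. For 5 × 10⁴ cells, use 5 × 10³ yeasts/mL, giving a 1:100 ratio.
4. After 24 hours at 37°C in 5% CO₂, spin gently and assay the supernatant.

**Verify.** Look for intact uninfected monolayers, hyphae in the isolate wells, and repeatable signals, typically 10–30% of the reference after background subtraction.

**Avoid shortcuts.** Serum adds background LDH and pushes even poorly filamenting isolates into hyphal clumps. Measuring IL-8 is unlikely to help, since it also depends on candidalysin from hyphae. Whether a larger inoculum rescues DMEM is unknown.

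This advice rests on A431 cells, so test both media if you use another line.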